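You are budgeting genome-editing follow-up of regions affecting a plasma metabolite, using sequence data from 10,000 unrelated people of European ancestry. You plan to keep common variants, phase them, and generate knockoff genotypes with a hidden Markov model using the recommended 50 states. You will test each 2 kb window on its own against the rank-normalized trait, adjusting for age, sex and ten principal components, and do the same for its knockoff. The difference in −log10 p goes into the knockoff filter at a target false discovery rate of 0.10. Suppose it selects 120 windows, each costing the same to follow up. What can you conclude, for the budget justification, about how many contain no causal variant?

A target of 0.10 applied to 120 windows suggests about twelve wasted experiments. Even ideally, that rate is an average over repeated studies, so twelve is no ceiling for this list. The larger question is whether it is a fair expectation.

Relatedness and broad ancestry differences are reasonably handled, and rank normalization limits outliers. Testing windows separately is not automatically invalid either. With exact knockoffs, a noncausal window and its copy would borrow equal signal from a nearby causal variant, and each would win equally often.

If editing nevertheless found many empty windows, the likeliest cause would be failure of that balance. A 50-state model only approximates the haplotypes in dense sequence data. Real windows may track a causal neighbour slightly better than their knockoffs do, and separate tests do nothing to remove the neighbour's effect. Because the difference in log p grows with signal strength, a small mismatch near a strong locus can yield many large positive scores, without the negative scores that the filter needs to estimate its errors.

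That seems a serious risk here. Metabolites often have very strong loci at enzymes or transporters, and linkage commonly spans dozens of 2 kb windows. Dropping rare variants adds to it, since common variants can tag an omitted causal variant in another window. The recommended state count guarantees protection against neither problem.

I would write that 120 candidates were selected at a nominal ten percent rate, and that the number lacking a causal variant is unknown and could greatly exceed twelve. Before fixing the budget, I would run the unchanged pipeline on traits simulated from the real genotypes, including strong and rare causal effects, and base the allowance on the fraction of selected windows that are empty. I am confident that twelve cannot be promised, and moderately confident that it is an underestimate.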